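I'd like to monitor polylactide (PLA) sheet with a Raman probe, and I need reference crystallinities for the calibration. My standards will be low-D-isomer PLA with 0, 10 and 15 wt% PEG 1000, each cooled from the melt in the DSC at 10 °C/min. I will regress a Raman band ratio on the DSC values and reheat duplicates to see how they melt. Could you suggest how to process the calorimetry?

A hasty calibration would put your 15 wt% standard about 30% too high, relatively, and pass that bias into Raman predictions. Its sub-100 °C cooling peak and pre-melting exotherm suggest α′, yet it cools to α.

Assign the cooled standards independently of reheating. X-ray each one, especially the 10 wt% blend, where α is only an assumption. Compare with neat PLA crystallized at 85 °C (α′) and 140 °C (α).

Divide heat per gram of PLA, integrated from the melt to T (°C), by 45.7 + 0.74T − 0.0011T² J/g for α, or 24.8 less for α′. Anchor the calibration on clearly identified standards.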